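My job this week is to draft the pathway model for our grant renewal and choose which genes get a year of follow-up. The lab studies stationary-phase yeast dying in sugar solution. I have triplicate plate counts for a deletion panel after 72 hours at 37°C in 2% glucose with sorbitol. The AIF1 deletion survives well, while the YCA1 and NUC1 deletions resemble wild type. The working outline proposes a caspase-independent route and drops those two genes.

The whole outline rests on two negatives obtained at 110 mM glucose. Killing can level off near 10 mM, and doses that kill equally need not be equally rescuable. A deletion could improve survival nearly a thousandfold at the lower dose yet look useless at ours. Triplicates would simply repeat that masking, and AIF1 offers no reassurance because its deletion can protect at both doses.

Before drawing arrows, I need wild-type counts at 0, 2, 4, 6, 8, 10, 20 and 110 mM, with age, density, temperature and time unchanged. The 10 mM figure rests on one strain background, so ours may differ. I will take the lowest dose giving maximal killing, make sure counts exceed the detection limit, and rerun the panel there alongside 110 mM.

With S as final over initial colony count, I will compare log10(S_mutant / S_wild type) between doses, with confidence intervals. I will also confirm that glucose remains in the low-dose supernatant.

Any gene whose deletion protects only there stays in the proposal as dose-dependent. For now, "caspase-independent" comes out.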